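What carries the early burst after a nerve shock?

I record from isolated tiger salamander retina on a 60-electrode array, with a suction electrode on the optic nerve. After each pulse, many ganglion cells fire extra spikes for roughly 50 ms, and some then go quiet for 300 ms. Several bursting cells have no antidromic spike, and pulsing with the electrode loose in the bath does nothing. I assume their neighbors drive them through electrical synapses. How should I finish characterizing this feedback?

Such records arise because one shock does several things. It sends spikes backward along many axons, recruits retinal circuits, and may briefly make ganglion cells themselves more excitable. Your bath control addresses stray current, and a missing antidromic spike shows only that no spike was seen arriving. Neither excludes an excitability change caused by stimulating the nerve.

Test the burst and the pause separately. In darkness, give 150 shocks 1.5 seconds apart, using cells that fire above 1 Hz. Compare each phase with the preceding 320 ms. Then, most importantly, repeat on the same cells in 100 µM meclofenamic acid to block gap junctions.

Expect the pause to vanish, which shows that the drug acted. If the burst remains, coupling alone is unlikely to explain it, and the pause is your better evidence of feedback. Call altered intrinsic excitability plausible but unproven, since the block may be partial and excitatory synapses or efferent fibers could contribute. Until you have drug data, say only that the burst depends on nerve stimulation.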